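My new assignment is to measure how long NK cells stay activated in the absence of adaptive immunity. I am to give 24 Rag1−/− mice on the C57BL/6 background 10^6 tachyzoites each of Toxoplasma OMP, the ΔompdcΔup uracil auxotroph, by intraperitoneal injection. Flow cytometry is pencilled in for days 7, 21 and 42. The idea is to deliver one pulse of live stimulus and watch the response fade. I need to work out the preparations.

Normally I would confirm that the stock cannot grow without uracil and then inject everyone, but a stock can pass that test and still kill this cohort. In these mice, this dose of OMP is lethal in two to three weeks. Free peritoneal parasites rise about tenfold by day 12 and stay uracil-dependent, probably living on host uracil. I would lose my late samples, and the early ones would not reflect a single pulse.

If we keep this inoculum, we must finish by about day 12 and treat it as a growing infection. We need six weeks, so the inoculum has to change. Rag1−/− mice reportedly tolerate cps1-1, which makes it a candidate to pilot.

1. I will culture the cps1-1 stock with and without uracil, since that is still how to catch reversion or wild-type contamination.
2. I will agree on daily checks and humane endpoints with the veterinarian, covering weight loss, hunching and reduced activity.
3. I will give the planned intraperitoneal dose to four Rag1−/− and four wild-type C57BL/6 mice. Observation must extend past day 21, and I will continue to day 42 to match the experiment.
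4. Because non-replication matters to our question, I will add a group for peritoneal counts on day 12. I will also count parasites in any mouse that sickens. A low count will not end observation early, because it does not guarantee survival.
5. I will wash whatever parasites I recover and put them on fibroblasts for three days, with and without 300 µM uracil.

Should they grow unsupplemented, I will replace the stock. Should they remain auxotrophic while mice sicken or counts rise, I will change the dose or strain and pilot again. If the mice stay well and the parasites do not increase, I will commit the 24 to cps1-1 at that dose.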